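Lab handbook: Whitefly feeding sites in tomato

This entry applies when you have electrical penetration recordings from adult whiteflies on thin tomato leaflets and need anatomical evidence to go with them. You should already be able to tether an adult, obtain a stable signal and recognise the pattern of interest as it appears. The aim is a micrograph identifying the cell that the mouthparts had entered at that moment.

1. Fasten the attached leaflet and wire contact to the same rotating mount, so that turning cannot tug the tether.
2. Let the whitefly settle on the underside, then rotate until it hangs below. Check the trace, since movement can interrupt feeding.
3. At the target pattern, keep recording and **pour liquid nitrogen on the face opposite the insect**. A direct hit should chill it sooner, but risks washing it off, stylets included.
4. Heap on powdered dry ice immediately to prevent thawing.
5. Cut the leaflet into 95% ethanol at −78.5 °C so that solvent replaces the ice. Wait at least two days, then at least one at −20 °C, and warm gradually.
6. Inspect every leaflet before dissecting and staining, because stylets can remain without the body.
7. Budget two to three freezes per specimen, plus extras, because even shielded aphids leave stylets in only a third to a half of attempts.

This procedure derives from experience with small aphids on thin melon leaves, and its advantage was never quantified. Check whitefly stylet retention and tissue preservation on a small batch first.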